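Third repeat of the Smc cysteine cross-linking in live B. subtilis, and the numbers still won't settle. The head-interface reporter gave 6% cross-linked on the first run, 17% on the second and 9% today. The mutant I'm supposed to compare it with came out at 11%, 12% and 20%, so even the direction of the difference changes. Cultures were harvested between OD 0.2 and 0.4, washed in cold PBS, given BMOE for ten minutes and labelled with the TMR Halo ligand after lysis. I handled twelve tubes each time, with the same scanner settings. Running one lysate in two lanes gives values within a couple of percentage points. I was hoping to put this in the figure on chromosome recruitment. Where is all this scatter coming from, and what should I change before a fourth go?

My bet is uneven BMOE treatment, since your duplicate lanes largely clear the gel and scanner. Cell density varies up to twofold, leftover medium consumes maleimide, and twelve tubes invite timing differences.

- Harvest at one OD, match cell numbers, and wash twice, removing all supernatant.
- Use a fresh BMOE aliquot in dry DMSO at 0.5 mM final, mixing immediately on ice.
- Handle fewer tubes, alternate strains, and stagger additions and quenches identically. Quench with about 25 mM 2-mercaptoethanol before lysis.

First, split one culture into six and process them separately. Scatter there implicates handling, while agreement points to cultures or daily reagent differences. In that case, standardise precultures and include a constitutively cross-linking reference.

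Then run three or four paired biological replicates. Keep the comparison out of the figure for now, as it establishes no difference.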